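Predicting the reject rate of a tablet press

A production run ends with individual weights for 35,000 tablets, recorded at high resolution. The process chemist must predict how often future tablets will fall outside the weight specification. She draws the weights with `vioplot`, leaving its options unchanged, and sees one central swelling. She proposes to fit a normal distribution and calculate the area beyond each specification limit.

Those areas depend on the assumed shape. If the press produces two weight classes, a single normal curve can misstate both tails. The violin has not excluded this possibility: its default smoothing can conceal two equal classes whose means differ by around 2.5 within-class standard deviations, even in very large samples.

Shape must therefore be tested before any rate is calculated. First apply the dip test, `diptest::dip.test(weight)`. A low p-value is evidence of multiple modes and outweighs the violin's smooth outline. Next, compare `DataVisualizations::MDplot` with a fine histogram, accepting only substantial features. Finally, overlay a Gaussian with the sample median as its mean and IQR/1.349 as its standard deviation, and inspect for shoulders or a plateau.

Where two classes appear, estimate each one's reject rate and weight it by its share of production. Where none appear, compare observed and fitted quantiles before trusting the tails. One mode does not establish normality, for equal Gaussian classes under two standard deviations apart have only one peak.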